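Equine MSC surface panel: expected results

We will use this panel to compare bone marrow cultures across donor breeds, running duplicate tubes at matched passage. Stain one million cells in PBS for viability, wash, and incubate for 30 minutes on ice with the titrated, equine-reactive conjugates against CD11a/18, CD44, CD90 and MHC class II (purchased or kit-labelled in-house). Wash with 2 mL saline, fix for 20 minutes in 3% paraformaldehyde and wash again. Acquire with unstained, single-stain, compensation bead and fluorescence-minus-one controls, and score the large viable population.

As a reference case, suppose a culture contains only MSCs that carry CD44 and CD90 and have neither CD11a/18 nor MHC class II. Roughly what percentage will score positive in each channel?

For a marker-negative cell to score positive, its fluorescence must exceed a gate set on comparable cells lacking that conjugate. Indiscriminate antibody binding could cause this, particularly since no blocking step is listed and fluorescence-minus-one controls do not measure sticking by the omitted antibody. However, the main sources are Fc receptor-rich leukocytes, dead cells and excess reagent. The reference culture contains only MSCs, which generally have little Fc receptor activity, dead cells are excluded, and the conjugates are titrated. Titration and washing also limit background from the kit-labelled reagents. Sticking would have to shift much of the population across the gate to change the phenotype, whereas a small tail is more likely here.

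Large cultured MSCs are also autofluorescent, and fixation can add to this. Identically processed unstained and fluorescence-minus-one tubes carry the same background, however, so the gates allow for it, while compensation and those controls handle spillover from bright CD44 and CD90 signals. Fixation follows staining, so it cannot prevent the antibodies from recognising their epitopes.

The remaining consideration is whether the viability signal survives fixation. Staining in PBS and washing before adding antibodies is the usual sequence for a fixable amine-reactive dye, which stays with the cells that were originally dead. With that type of dye, the viable gate should hold.

The reference culture should therefore score roughly 95–100% positive for CD44 and for CD90, and roughly 0–2% for CD11a/18 and for MHC class II. The small residual in the negative channels reflects gate placement and background, and the panel should report the expected phenotype as written.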